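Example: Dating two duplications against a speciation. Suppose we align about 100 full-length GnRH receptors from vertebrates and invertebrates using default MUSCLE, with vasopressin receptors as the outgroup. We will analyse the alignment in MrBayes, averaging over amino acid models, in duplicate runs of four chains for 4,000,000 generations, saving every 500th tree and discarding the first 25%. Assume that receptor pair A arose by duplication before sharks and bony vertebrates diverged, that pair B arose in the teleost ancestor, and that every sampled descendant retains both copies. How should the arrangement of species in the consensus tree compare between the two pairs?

Let's draw the species tree and mark each duplication on it. Every speciation after a duplication appears twice in the gene tree, once per copy, while every earlier speciation appears once.

Could the chains still reflect their starting trees? We have 4,000,000 generations and keep about 6,000 trees per run, which is reasonable for 100 proteins. To mislead us, both independent runs would have to stick in similar wrong arrangements, which is unlikely. We can confirm convergence with level likelihood traces and an average standard deviation of split frequencies near or below 0.01. The distant outgroup might also shift the root, but that is more likely to disturb the deepest branches than the nesting within these pairs.

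So for pair A, we expect two sister clades, A1 and A2, each containing sharks and bony vertebrates in roughly the species order. Shark A1 is closer to human A1 than to shark A2. For pair B, we expect two sister clades containing only teleosts, each repeating the teleost species tree. The unduplicated genes branch outside both, with gar nearest if sampled, then tetrapods, then sharks. The shark split therefore appears twice after duplication A and once before duplication B.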